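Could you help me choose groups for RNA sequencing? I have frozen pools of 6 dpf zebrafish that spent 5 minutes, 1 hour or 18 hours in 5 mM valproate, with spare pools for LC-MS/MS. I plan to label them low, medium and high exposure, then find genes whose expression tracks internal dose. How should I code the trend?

The usual coding ranks exposure by soak length, but that can reverse your upper groups, because uptake and elimination can change during a soak. Whole-body valproate may run about 1 : 3 : 1 across your times, reaching just 2–3% of the bath before dropping to around 1% overnight. Findings differ between laboratories, so assay your spare pools first, calibrating in larval matrix for 5–500 µM in tissue. Assign exposure from those measurements, and keep the duration labels, since this design cannot cleanly separate concentration from time.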